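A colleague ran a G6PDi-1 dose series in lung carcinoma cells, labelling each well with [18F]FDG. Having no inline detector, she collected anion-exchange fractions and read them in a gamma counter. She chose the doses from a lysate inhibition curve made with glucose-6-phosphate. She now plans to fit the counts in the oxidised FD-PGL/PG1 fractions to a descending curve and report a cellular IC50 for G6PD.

These counts accumulate as FDG enters cells, is phosphorylated and is oxidised, and they fall as the products are removed. A drug could shift any of those steps, and its effect on oxidation may depend on the substrate. Her glucose-6-phosphate curve therefore gives no assurance of a decline. Both G6PDi-1 and DHEA can increase FD-PGL/PG1 and uptake, even where depleting G6PD lowers that product and depleting H6PD does little. Gamma counting is as exposed to this as inline detection.

She should postpone the fit and do three things.

1. Compare lysate oxidation of FDG-6-phosphate and glucose-6-phosphate, each with and without drug, at 340 nm, using 30 mM substrate and 0.6 mM NADP+.
2. Most importantly, label cells after separate G6PD and H6PD knockdowns, verified by immunoblot at about 72 hours. Only a fall supports assigning the product to an enzyme.
3. Divide decay-corrected FD-PGL/PG1 counts by counts in all peaks, then multiply by uptake per cell.

An ascending curve would not mean inhibition failed. Findings are sparse and vary between laboratories, so she must establish the direction in her own cells.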